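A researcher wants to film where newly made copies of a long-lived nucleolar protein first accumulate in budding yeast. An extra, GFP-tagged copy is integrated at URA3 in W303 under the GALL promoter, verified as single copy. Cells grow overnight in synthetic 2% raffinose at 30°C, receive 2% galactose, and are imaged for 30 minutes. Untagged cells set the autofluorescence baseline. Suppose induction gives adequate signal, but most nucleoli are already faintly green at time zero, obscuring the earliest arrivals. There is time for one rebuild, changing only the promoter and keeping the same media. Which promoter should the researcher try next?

The choice depends on why tagged protein is present before galactose arrives. Autofluorescence deserves consideration in W303, since ade2 strains accumulate fluorescent pigment, but that material is vacuolar, and the untagged baseline accounts for it. A nucleolar pattern points to real fusion protein. Extra integrated copies have been excluded. Because the protein is long-lived and concentrated in a small compartment, even slight overnight transcription would be visible.

Trace galactose in the raffinose could produce the same faint nucleoli, as could transcription entering from neighbouring sequence. Neither is ruled out, but clean raffinose normally leaves the GAL system uninduced, and upstream transcripts generally translate a downstream reading frame poorly. Basal activity of the promoter itself is the simpler explanation, particularly given how GALL is built.

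It is tempting to move down the series to GALS, assuming that a weaker promoter leaks less. However, induced strength and tightness are separate properties. In raffinose there is no glucose repression. Gal4 already occupies its sites and is kept quiet by Gal80, whose inhibition is reinforced by contacts between Gal80 dimers on neighbouring Gal4 molecules. GALL was made by shortening the GAL1 activating region, removing part of that array. This lowers induced output, but can also weaken the cooperative repression that matters in this medium. GALS cuts further into the same region, so it could retain the background while sacrificing the signal needed within 30 minutes. Hormone, copper and tetracycline systems would require different additions, and usually further components.

The researcher should rebuild with the full-length GAL1 promoter. Its intact array should give a darker starting point in raffinose, and its stronger induction should lift new protein above background sooner. I am fairly confident of the improvement, although it could disappoint if the sugar is contaminated. The one precaution is to judge the destination from the earliest detectable frames, since higher expression risks saturating the normal binding sites and spilling into the nucleoplasm later in the film.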